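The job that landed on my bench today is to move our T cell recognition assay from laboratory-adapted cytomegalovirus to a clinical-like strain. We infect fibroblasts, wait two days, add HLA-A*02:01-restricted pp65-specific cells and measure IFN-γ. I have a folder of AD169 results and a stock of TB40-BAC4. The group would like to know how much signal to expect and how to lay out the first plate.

Plan for possible background, and run the new strain's supernatants undiluted. I will save dilution series for the positive controls.

My folder cannot predict this response. AD169 brings in so much pp65 that presentation probably gets ahead of evasion. With a smaller supply, US11 alone seems enough to hide the epitope by 48 hours. I therefore take no comfort from TB40-BAC4 missing US2, US3 and US6, and priming with IFN-γ may change nothing.

To make a blank interpretable, I want uninfected, peptide-loaded and AD169 wells, plus an HLA-C*07:02-restricted IE-1 clone, all on fibroblasts bearing both allotypes. My readout will be (infected − uninfected) / (peptide-loaded − uninfected). Roughly zero, with good peptide and HLA-C responses, would suggest that pp65 is poorly displayed. If both clones see only peptide, I will stain for IE-1.

Other labs have had mixed outcomes, including clear responses from engineered T cells cultured with targets from infection onwards. I must check our own system by altering timing, dose and effectors individually, using the same stock throughout.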